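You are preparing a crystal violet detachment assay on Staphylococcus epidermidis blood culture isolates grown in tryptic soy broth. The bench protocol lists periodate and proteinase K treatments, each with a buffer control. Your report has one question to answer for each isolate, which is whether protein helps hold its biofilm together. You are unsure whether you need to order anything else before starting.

No extra reagent is needed. Trouble arises when survival in periodate is taken to exclude the polysaccharide PNAG, because some PNAG-dependent biofilms resist it. That varies between labs and calls for checking your strains against dispersin B. Your question concerns only protein, so its answer never rests on periodate.

Incubate washed biofilms with proteinase K (100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5) for two hours at 37°C. Rinse and stain. If staining drops below well-stained buffer controls by more than replicate variation, report that protein contributes.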